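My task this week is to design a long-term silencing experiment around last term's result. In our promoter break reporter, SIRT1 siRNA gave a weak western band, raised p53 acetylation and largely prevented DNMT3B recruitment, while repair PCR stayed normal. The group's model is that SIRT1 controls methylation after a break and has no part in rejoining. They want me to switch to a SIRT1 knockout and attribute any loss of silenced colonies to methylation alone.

This design assumes that rejoining survives complete loss of SIRT1, and we have not shown that. The siRNA may have left enough at the break for repair. Losing DNMT3B does not settle it, since two outcomes can need different amounts of enzyme. If the knockout impairs repair, I could lose colonies and wrongly credit methylation.

So I will first run chromatin immunoprecipitation for SIRT1 and H4K16ac beside the cut, before induction, at its end, and about 4, 16 and 24 hours afterwards. Identically transfected non-targeting cells will guide the timing. I will include IgG, total H4 and a distant locus, and check that cutting matches.

Residual occupancy is knockdown divided by control, using IgG-subtracted percent input wherever the control is clearly positive. If SIRT1 turns up late and H4K16ac per H4 falls, its role in rejoining is still open.

I will then measure repair and repeat those local checks in the knockout. Only normal rejoining with local function suppressed lets me build the colony experiment on the group's model.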